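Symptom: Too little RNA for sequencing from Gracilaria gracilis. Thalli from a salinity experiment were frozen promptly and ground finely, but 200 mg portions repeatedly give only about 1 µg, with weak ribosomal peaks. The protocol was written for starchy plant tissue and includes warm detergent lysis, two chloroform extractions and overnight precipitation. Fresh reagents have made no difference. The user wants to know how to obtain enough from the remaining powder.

Such yields arise when an agar-producing red goes through a CTAB-style procedure, probably because RNA degrades or is lost during lengthy handling and precipitation. That chemistry mainly benefits phenolic-rich browns. Switch to a standard plant RNA column kit: vortex frozen powder straight into its guanidine buffer, spin out debris, add ethanol, bind to silica, wash, elute and treat with DNase. Recovery should rise roughly fourfold or more, often with better integrity. A specialist polysaccharide kit is unnecessary. Data on these algae are sparse, so confirm the improvement on three portions of one batch.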